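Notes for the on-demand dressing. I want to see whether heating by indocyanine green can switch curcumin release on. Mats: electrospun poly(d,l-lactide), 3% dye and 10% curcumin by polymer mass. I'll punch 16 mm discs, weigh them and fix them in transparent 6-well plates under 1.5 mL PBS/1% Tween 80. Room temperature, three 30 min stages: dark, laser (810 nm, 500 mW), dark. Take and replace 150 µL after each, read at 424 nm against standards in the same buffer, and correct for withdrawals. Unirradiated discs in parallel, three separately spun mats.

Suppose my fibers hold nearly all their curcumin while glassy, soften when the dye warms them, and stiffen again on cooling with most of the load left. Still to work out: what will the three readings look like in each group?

Following the curcumin out of the fiber, its first need is somewhere to dissolve. A disc of a few milligrams holds roughly 200 to 400 µg, so releasing a tenth gives around 15 to 25 µg/mL. Plain PBS would saturate and give a false plateau, but your 15 mg of Tween should carry that comfortably. The micelles also limit losses to the plastic. Some released curcumin may linger in the mat's pores and appear in the next sample, though diffusion out of a thin mat takes only minutes, so gentle mixing should leave a small tail.

Once dissolved, it could degrade. However, Tween greatly slows its breakdown at neutral pH, and curcumin does not absorb at 810 nm. Indocyanine green can generate some singlet oxygen, but mostly makes heat. Oxidation might trim the signal, whereas hiding the step would require destroying nearly everything released. Leached dye absorbs only weakly at 424 nm and should add little.

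Finally, concentration has to become mass. Each withdrawal removes a tenth of the dissolved curcumin, which your correction restores. Evaporation during heating could raise the concentration by roughly several percent to a tenth, so keep the lid on or check the volume, but it cannot imitate a severalfold jump.

On your assumptions, the irradiated discs will give a low first reading from surface curcumin, a clear jump after the laser, and a corrected third value about level with the second, perhaps slightly higher from release during cooling. The raw third absorbance may be up to about 10% below the second because you replaced sample with buffer. The unirradiated discs will stay low and nearly flat throughout. Released curcumin remains in the liquid, so switching off appears as a plateau, and the amounts released per stage will read small, large, small.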